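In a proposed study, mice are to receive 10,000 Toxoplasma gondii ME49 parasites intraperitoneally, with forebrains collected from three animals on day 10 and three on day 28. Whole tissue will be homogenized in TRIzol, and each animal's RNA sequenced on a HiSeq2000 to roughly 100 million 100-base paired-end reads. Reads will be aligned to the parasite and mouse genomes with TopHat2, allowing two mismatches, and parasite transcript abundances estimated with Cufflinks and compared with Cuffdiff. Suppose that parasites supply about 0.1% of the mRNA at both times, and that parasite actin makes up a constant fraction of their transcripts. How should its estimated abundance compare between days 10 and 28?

Let's count what we have. At 0.1% of roughly 100 million reads, we get about 100,000 parasite reads per mouse, so a well-expressed gene such as actin should contribute roughly tens to hundreds.

With host RNA in thousandfold excess, we should ask whether mouse actin reads could be assigned to the parasite gene. Even a small leak would matter, but two mismatches in 100 bases demands 98% identity. Although the proteins are conserved, the mouse and Toxoplasma coding sequences differ at very roughly 20 or more positions per hundred. Those reads will fail to align to parasite actin and will match the mouse instead. Low-complexity sequence might cross-map elsewhere, but it is unlikely to shift this estimate.

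We should also check the denominator, since a changing parasite load can distort abundances normalised to all mapped reads. Here the parasite share is 0.1% on both days, and actin's share within that is constant. Normalising to combined reads would change the absolute FPKM relative to parasite-only normalisation, but would leave the comparison between days essentially the same.

We therefore expect about the same actin abundance on days 10 and 28, with a fold change near one, some counting noise and no significant Cuffdiff difference.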